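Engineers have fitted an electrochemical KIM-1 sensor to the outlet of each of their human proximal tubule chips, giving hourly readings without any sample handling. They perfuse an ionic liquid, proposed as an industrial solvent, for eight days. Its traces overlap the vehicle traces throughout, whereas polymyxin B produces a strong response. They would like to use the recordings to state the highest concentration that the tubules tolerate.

Work backward from the electrode. Outlet concentration is roughly cell number × shedding per cell / flow. Shedding is regulated, so it need not increase as cells die. Polymyxin B increases it, but that fixes nothing about the solvent's effect. A trace can remain level at ten times a concentration that causes cell death, however good the sensor. Such misses are sparsely documented, and their mechanism is unsettled.

Overlapping traces thus fit three states: healthy cells, damaged cells shedding no extra marker, or cells that were barely exposed.

To separate the first two, count deaths in every dose and control group. Deliver calcein AM (2 μM), ethidium homodimer-1 (4 μM) and Hoechst 33342 (50 μM) for 20 minutes at 5 μL/min, then hold at 37 °C for 10 minutes. From three or more random fields per tubule, compute 100 × (nuclei − dead cells) / nuclei, giving one viability percentage per chip.

To exclude the third, quantify the compound and its metabolites by LC–MS/MS in feed, outflow and lysates, using a cell-free device to estimate losses.

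A concentration shows no detectable injury only when delivery is verified and viability matches vehicle.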